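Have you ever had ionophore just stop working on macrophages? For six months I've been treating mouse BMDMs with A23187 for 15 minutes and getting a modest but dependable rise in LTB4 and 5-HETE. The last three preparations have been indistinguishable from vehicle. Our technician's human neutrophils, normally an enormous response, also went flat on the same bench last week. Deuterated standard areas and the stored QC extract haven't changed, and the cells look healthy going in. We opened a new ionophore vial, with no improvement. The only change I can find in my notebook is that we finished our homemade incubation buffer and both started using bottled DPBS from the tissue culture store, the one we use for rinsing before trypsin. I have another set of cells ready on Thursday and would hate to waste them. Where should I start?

Start with the DPBS label. The kind used before trypsin is almost always free of calcium and magnesium, and A23187 needs extracellular calcium to drive sustained activation of cPLA2 and 5-lipoxygenase. That would explain why both cell types failed together and a new vial didn't help. Your unchanged standards and QC extract argue against an analytical fault.

Here is what I'd do before Thursday:

1. Compare the label with your old recipe. Get DPBS or HBSS containing calcium and magnesium, or supplement yours to 1 mM CaCl2 and 0.5 mM MgCl2. Add the stocks slowly with mixing to avoid precipitating calcium phosphate, and restore glucose if your recipe had it.

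2. Test it on neutrophils, if your technician can spare some. Compare the current DPBS, the same DPBS with calcium and magnesium, and freshly made original buffer, each with vehicle or your usual ionophore dose for 10 to 15 minutes at 37°C. If supplementation restores LTB4, you have your answer.

3. If only the homemade buffer works, use it and check for other differences, particularly pH or EDTA in the bottled product.

4. If all three fail, look at what else you share in handling the ionophore. Make a new stock in fresh DMSO, protect it from light, dilute it just before use, and keep serum and albumin out of the incubation because they bind it.

On Thursday, use your original recipe or the calcium-containing buffer for both the final rinse and the incubation, keeping your usual dose and 15 minutes so the results remain comparable. I'd go ahead even without the neutrophil test, and include one ionophore well in the suspect DPBS to confirm the cause. If the test fails in every buffer, feed the BMDMs with M-CSF and hold them for another day or two.

Treat the three flat preparations as technical failures, and label the assay buffer clearly so it doesn't get swapped with the rinsing bottle again.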